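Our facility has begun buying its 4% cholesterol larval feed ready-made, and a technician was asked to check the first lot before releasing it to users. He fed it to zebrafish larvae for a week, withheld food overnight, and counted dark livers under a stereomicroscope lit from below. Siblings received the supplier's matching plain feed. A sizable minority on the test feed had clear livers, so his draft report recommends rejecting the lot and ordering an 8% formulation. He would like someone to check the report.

Scoring after an overnight fast is the customary check, but it can make a good feed look weak. Lipid droplets darken the liver by scattering light, and this opacity becomes stronger and more consistent over two days without food. Scoring within the first day can miss a quarter to a third of responders, and even a full 24 hours gains little. Ordering 8% cholesterol will not solve the problem, because many recently fed larvae look clear on that diet too.

He should retest the lot with a fast of about 48 hours.

1. Divide a clutch between the test feed and the matching plain feed. Feed twice daily for about a week, starting five or six days after fertilization.
2. Give the last meal two days before scoring. For a Thursday session at 11:00, feed on Tuesday at 09:00 and move both groups to clean, food-free water at 11:00.
3. Give nothing on Wednesday or on Thursday morning. This is the change that matters most, so label the tanks to prevent routine feeding.
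4. Anesthetize and photograph both groups with the same illumination, exposure and white balance.
5. Score each liver by eye, and divide its mean gray value by that of adjacent muscle. Darker livers give lower ratios.
6. Check that the plain-fed siblings remain clear, because prolonged starvation can itself produce fatty liver. Confirm lipid in a subset with Oil Red O.

The evidence for this timing is modest, and strains differ. Before judging the supplier, he should keep some larvae from each diet in separate wells, image them at 0, 24 and 48 hours, and use the time that best separates the feeds. Longer fasts have no established benefit. His report should describe fasting-associated steatosis, state the length of the fast, and make no claim about how the feed performs in adults.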